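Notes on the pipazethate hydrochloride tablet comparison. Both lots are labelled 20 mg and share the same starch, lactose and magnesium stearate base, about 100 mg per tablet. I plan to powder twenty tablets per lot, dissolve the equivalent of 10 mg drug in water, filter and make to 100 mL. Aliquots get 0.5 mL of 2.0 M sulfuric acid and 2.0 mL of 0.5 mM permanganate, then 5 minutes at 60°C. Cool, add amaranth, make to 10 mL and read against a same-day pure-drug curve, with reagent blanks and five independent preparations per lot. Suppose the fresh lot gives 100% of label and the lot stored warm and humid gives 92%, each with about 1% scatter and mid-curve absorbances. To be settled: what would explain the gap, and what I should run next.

The obvious reading is that the stored lot has lost drug. An eight-point gap is far beyond 1% scatter across five preparations, and warmth and moisture could promote hydrolysis or oxidation of pipazethate.

Could the tablet base be responsible? Anything that consumes permanganate spares amaranth and reads as drug. Starch and magnesium stearate mostly stay on the filter, but lactose dissolves and can react with warm acidic permanganate. However, both lots contribute the same amount, and the fresh lot reads 100% against pure drug, leaving little room for an excipient signal. If storage had broken lactose down into more reactive sugars, the stored lot would read high. The base does not explain the drop.

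Next I will run stability-indicating HPLC on both lots against the pure standard, extracting thoroughly and calculating content from each lot's own mean tablet weight. Oxidised and hydrolysed samples of pure drug will help assign new peaks. A smaller parent peak with matching degradation products would confirm chemical loss and indicate its route. Products that still consume permanganate count as drug in the colour assay, so HPLC may put the intact content below 92%.

My working conclusion is that the gap is real. The stored lot assays at about 18.4 mg per tablet against 20.0 mg for the fresh lot, most likely through degradation during storage.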